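When an analysis treats each discrepancy as a finding, a low error rate applied to abundant normal material can generate more findings than nature does.

Viral RNA recovered from an artificial bloodmeal, for instance, can carry excess rare G-to-U changes, probably from oxidation. These pass quality filters and are counted as viral diversity. Controls that never touch blood cannot reveal the damage.

Similarly, genotyping single nuclei from amplified transcripts can label too many as mutant, even in lineages that should lack the mutation. Chimeric molecules and misread cell barcodes are possible culprits. In both cases, the false observations satisfy the routine tests of quality.

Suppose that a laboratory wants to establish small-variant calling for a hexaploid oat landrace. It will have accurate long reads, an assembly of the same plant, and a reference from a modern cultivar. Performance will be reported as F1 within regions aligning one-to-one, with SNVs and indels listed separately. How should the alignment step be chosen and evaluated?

The abundant material is now repetitive DNA, and the routine tests are mapping quality and the region mask. Reads from landrace sequence that the cultivar lacks may pass both by settling on related repeats, much as a molecule may carry a valid but wrong barcode. Variants would be overcounted, and hexaploidy might take the blame. In other crops such reads can cost more accuracy than polyploidy, but for oat this remains a suspicion.

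Use minimap2 first, and measure Winnowmap2 against it. Their tie in humans doesn't appear to extend to divergent plants, where limited evidence gives Winnowmap2 the lower F1. Next, build a control that includes the suspected source of error, by simulating reads from the whole landrace assembly at about 10-fold and 30-fold coverage. Analyse them unfiltered, then keep only those with over half their bases originating in one-to-one regions. If mismapping is at fault, precision should recover and cease to decline with depth, though recall may drop.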